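When you break one thing, how do you know that only one thing broke? Cut a flexible loop from a DNA-copying enzyme at the published boundaries, and activity can collapse. The loop looks essential. Yet the cut also takes a hinge residue that touches DNA, and restoring that residue restores activity.

Or take a mutation that stops influenza polymerase from gripping RNA caps. The enzyme moves faster through the nucleus, apparently freed from caps. But it has also lost contact with a host enzyme, which probably explains some of the speed. Both times, the intended loss gets credit for an unintended one.

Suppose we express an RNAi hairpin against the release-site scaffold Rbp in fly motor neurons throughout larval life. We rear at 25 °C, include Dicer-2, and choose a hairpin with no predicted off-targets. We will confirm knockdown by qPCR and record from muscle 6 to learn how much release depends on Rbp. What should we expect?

Again we are disturbing one piece of an interdependent machine, so other pieces may fail too. Rbp is our loop, or our cap binding. Its partners are the hinge and the host contact. Expect release to fall steeply, possibly by more than Rbp's direct role warrants.

No analogy could tell you which partners go. As it happens, Rbp RNAi roughly halves unc-13 mRNA, depletes Unc-13A protein almost as much as targeting it directly, and lowers cac and Rim. The cause may be coordinated regulation, so a tidier hairpin need not help. Measure all three alongside Rbp in sorted neurons, against matched controls, and confirm decreases by staining. If a partner falls, report a combined perturbation, and restore that partner before assigning Rbp its share.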